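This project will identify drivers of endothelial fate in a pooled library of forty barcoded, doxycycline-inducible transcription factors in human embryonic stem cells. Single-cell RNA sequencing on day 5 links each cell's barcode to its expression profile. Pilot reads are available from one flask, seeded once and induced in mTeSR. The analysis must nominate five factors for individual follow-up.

Nominations will wait until the library has been run under six conditions. Sharing a flask does not make the comparison fair, because factors respond differently to handling and medium. SOX17 can score roughly ten times higher after sparse replating, while base medium alone can shift ETV2 about threefold. Deeper sequencing cannot recover conversion that never happened.

1. We will induce in mTeSR, LaSR basal and plain DMEM/F12, with identical prior maintenance and added growth factors.
2. Each medium will have an undisturbed arm and an arm passaged with Accutase on day 2. Passaged cells will go onto laminin-511 fragment at about 18,000 cells/cm², with doxycycline and 5 µM Y-27632. Uninduced controls will accompany both.
3. For every barcode and arm, we will report separate fractions expressing CDH5 (VE-cadherin), CD34 and PECAM1 (CD31).
4. We will rank factors by their best arm, checking cell counts because passaging may select converting cells.

Replating has little support beyond SOX17, so we assume no general benefit. Nominees will be confirmed individually by staining in a second line.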